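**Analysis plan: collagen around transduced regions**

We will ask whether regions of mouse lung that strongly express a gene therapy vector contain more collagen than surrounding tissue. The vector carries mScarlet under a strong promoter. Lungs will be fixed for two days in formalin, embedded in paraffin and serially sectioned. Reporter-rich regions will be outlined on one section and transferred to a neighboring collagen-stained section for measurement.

Regions will first be sought by native mScarlet fluorescence, with an adjacent section reserved for antibodies. Staining everything could add needless overnight incubations, because strongly expressed mScarlet can survive paraffin processing in vaccinia-infected mouse lung. Our vector is different, and outcomes are inconsistent across laboratories, so we will verify detection before drawing outlines.

Sections will be dewaxed, rehydrated and mounted in aqueous DAPI antifade without retrieval. Exposure will be set just short of saturation and held constant for reporter-negative lung with comparable damage. This control is essential because autofluorescent scar mistaken for reporter would create a false association with collagen.

A known expressing section must show cellular signal clearly above that control, distributed like the antibody signal in its neighbor. If direct imaging misses many cells, all outlines will come from immunostaining, since missed regions would contaminate the comparison tissue.

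Once verified, native fluorescence will define the strongly expressing regions. Weak, blank or uncertain sections will be resolved by staining the reserve, and outlines will be finalized before collagen is measured.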